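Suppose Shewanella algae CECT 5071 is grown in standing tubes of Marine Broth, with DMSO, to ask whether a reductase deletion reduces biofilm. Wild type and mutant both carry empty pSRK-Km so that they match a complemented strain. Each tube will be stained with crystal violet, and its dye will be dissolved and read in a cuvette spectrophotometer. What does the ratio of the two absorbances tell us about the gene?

Dissolving a tube's stain adds its regions together, so blank-corrected absorbance is T = B + R, for bottom and air–liquid ring. Let the mutant's bottom contribute b, the wild type's 2b, and each ring R. Then:

ratio = (2b + R)/(b + R) = 1 + b/(b + R).

With no ring the ratio is 2. As R grows it approaches 1, although the bottom difference is unchanged.

In wells, empty pSRK-Km raises this strain's baseline enough to hide its roughly twofold DMSO response. By eye, carriers build a heavy ring, whereas DMSO adds bottom biofilm. The equation is thus the likely explanation, and a cuvette reading sums regions in the same way.

Alternatively, the plasmid, antibiotic or inducer shrinks the response itself, which measuring B alone would not undo. Omitting the plasmid and its additives deals with both possibilities, though it does not repair the complementation comparison.

So grow plasmid-free wild type and mutant beside the carriers, all with and without DMSO. Photograph bottoms and rings before dissolving, and calculate the gene's effect from the plasmid-free tubes.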